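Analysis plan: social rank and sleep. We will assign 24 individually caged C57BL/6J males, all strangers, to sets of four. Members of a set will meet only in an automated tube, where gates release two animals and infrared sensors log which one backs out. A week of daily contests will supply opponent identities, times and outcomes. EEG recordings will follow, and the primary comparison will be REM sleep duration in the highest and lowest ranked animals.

Because chance wins also yield an order, a set qualifies only when its ranks remain unchanged for at least four round robins. In conventional tubes, such males have unstable ranks over a week, and steadier ones after home-cage resident-intruder encounters. Evidence is limited and laboratories disagree, so we will check stability in our apparatus, running two round robins daily in opposite orders. Sets that fail will remain unranked while we try having every pair meet once in each member's cage, and then retest. Only qualifying sets will enter the sleep comparison.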